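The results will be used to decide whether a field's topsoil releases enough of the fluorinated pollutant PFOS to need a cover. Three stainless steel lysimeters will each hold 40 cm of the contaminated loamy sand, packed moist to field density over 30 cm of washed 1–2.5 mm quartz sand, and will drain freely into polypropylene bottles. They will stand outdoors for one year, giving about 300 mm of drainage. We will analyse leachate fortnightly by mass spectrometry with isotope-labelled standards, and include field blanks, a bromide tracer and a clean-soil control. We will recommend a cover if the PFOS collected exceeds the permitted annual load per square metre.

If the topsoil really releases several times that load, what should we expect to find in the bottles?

Anything leaving your topsoil must cross 30 cm of sand before it counts. The steel and polypropylene can adsorb a little PFOS, but their areas are too small to hide a severalfold excess. Quartz also binds it weakly. With about 480 kg of sand per square metre and an assumed partition coefficient of 0.1 litres per kilogram, the delay equals roughly 50 mm of your 300 mm of drainage.

Coarse sand beneath finer soil also forms a capillary barrier, keeping the soil above it wetter. That could speed release somewhat, but would not conceal it, given that the water does drain.

The sand itself, however, will stay mostly filled with air, with thin water films around its grains. PFOS is a surfactant and collects at air-water interfaces. Grains about 1.7 mm across, occupying 60 percent of the volume, offer around 20 square centimetres of surface per cubic centimetre, and their films provide an interface of similar order. Taking an interfacial partition coefficient of 0.02 to 0.1 cm for dilute PFOS, and multiplying by that area and the 30 cm depth, gives a further delay of 120 to 600 mm of drainage. Flow along narrow paths could shorten this, while rough grains could lengthen it. The sand could therefore hold back much or nearly all of the year's release.

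Your controls would not reveal this. Bromide ignores these interfaces and will arrive on time, the blanks and clean soil test for contamination, and the labelled standards correct only analytical losses.

Expect little PFOS in the early bottles, followed perhaps by a late rise or pulses after heavy rain, with a total that could fall below the permitted load. I am fairly confident of a substantial undercount, though less sure that it would reverse your decision. At the end of the year, extract the whole sand layer with methanol and add its PFOS to the amount in the bottles before deciding against a cover.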